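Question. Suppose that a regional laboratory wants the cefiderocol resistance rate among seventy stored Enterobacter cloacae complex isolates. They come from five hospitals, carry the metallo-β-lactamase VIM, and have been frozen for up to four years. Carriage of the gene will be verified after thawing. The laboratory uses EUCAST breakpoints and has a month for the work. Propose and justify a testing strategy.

Model answer. Loss of the carbapenemase plasmid in storage is a natural concern, but the gene check covers it.

The harder issue is classifying organisms that may lie close to a dividing line, using a response that varies with its surroundings. Under those circumstances, a convenient substitute for the reference assay can mislabel whole groups.

The substitute here would be disc diffusion. It can overstate cefiderocol resistance in metallo-β-lactamase-producing Enterobacterales, probably because MICs are borderline and zones depend on disc brand and on agar, which affects iron-dependent uptake. The evidence comes mainly from NDM-producing Klebsiella, so an inflated rate in VIM-producing Enterobacter is a suspicion to test. That VIM-producing Pseudomonas seems largely spared does not clear a different organism.

No isolate should be counted as resistant from its zone alone, even below the area of technical uncertainty (ATU). Determine all seventy MICs by iron-depleted broth microdilution, and calculate the rate from those above the current breakpoint, ordinarily 2 mg/L. Run discs in parallel and compare categories above, within and below the ATU. If the suspicion is right, susceptible MICs should appear among the small zones. Send some discordant isolates to a reference laboratory, since commercial microdilution also makes errors.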